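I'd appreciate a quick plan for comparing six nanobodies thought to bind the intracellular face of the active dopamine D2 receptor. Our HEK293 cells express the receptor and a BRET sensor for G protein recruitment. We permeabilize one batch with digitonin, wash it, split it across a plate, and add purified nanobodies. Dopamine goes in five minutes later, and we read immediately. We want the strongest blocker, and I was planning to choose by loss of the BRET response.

Titrate each nanobody and rank by inhibition, as you intended. Divide each dopamine-induced BRET change by the change with an irrelevant nanobody, then fit potency and maximal block. Lower output can be the wrong target when nanobody and receptor are coexpressed for hours, as in yeast reporters, because apparent chaperoning can add enough surface receptor to outweigh competition. Your nanobodies arrive minutes before reading, in permeabilized, washed cells from one batch. They cannot appreciably increase receptor delivery, so a smaller response means less recruitment per receptor.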